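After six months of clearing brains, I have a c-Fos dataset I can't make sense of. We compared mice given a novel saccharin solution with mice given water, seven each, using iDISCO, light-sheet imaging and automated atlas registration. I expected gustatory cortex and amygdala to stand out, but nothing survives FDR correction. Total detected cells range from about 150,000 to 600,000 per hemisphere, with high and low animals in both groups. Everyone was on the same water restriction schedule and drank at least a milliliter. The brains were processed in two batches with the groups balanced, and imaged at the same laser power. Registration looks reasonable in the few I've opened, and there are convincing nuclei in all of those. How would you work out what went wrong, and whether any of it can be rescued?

A fourfold spread makes me suspect uneven staining or cell detection, and some rescue is plausible. First plot totals by batch, then compare raw planes from the three highest and lowest brains, with detections and atlas outlines overlaid.

Signal fading with depth suggests poor antibody penetration, so analyze only well-labeled regions. If deep autofluorescence is also blurred, reclear and reimage. Missed nuclei or counted vessels call for retuning detection against hand counts.

Then test gustatory cortex, central and basolateral amygdala using negative binomial models with batch as a covariate and log total cells as an offset, which measures relative enrichment.

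If blind hand counts there also show nothing, water may be activating the same areas in thirsty mice. Pilot matched volumes and a familiar saccharin control on ordinary sections before clearing more brains.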